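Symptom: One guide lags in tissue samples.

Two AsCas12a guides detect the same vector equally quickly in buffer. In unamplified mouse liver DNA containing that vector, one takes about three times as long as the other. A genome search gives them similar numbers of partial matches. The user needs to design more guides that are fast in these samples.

Such curves arise when the enzyme stalls at host sites bearing a PAM and a seed match. Equally frequent sites can delay different guides very unequally, so match counts cannot settle the design. Examine the first eight spacer bases beside the PAM. Seek five or more purines, then low GC, and avoid pyrimidine-rich seeds, especially uracil-rich ones. This tendency has exceptions, so test candidates in triplicate with vector added to your working concentration of vector-free liver DNA. Keep whichever reaches half its blank-subtracted plateau soonest.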